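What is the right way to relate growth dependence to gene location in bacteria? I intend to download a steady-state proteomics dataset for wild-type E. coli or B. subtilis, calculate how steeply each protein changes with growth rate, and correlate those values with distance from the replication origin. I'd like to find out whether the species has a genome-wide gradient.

Download several independent datasets. With just one, your answer depends on which you happen to choose: some show a significant decline from origin to terminus and others don't. Individual genes frequently switch sign too.

Pick sets spanning at least a doubling of growth rate, and put them on one reference genome. In each, regress ln(copy fraction) on growth rate to obtain every gene's slope k and standard error SE. Then compute that set's rank correlation and linear trend against distance. Comparing those results is the heart of the job.

Afterward, you can combine genes found in most sets using Σ(k/SE²)/Σ(1/SE²), making sure a small set with improbably tight errors isn't carrying the result. Include many conditions, since pooling more strengthens the positional association. Expect a weak downward gradient for E. coli, while B. subtilis may show none. Present this as a weighted average of your sources, as it hasn't been shown to predict new data.

Claim a gradient if the separate datasets agree on it. If they split, report each, and treat a gradient seen only once as unconfirmed.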